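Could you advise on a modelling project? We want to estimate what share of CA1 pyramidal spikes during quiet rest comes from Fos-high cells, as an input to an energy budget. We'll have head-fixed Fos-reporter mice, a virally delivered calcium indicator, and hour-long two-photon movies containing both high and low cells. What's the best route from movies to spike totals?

You'll be adding up an indirect signal across two classes of object, which works only if it means the same thing in each. Otherwise, a difference in how they register gets booked as a difference in amount. Ion-conductance microscopists meet this when measuring height with a hovering pipette: it approaches strongly charged surfaces more closely, so they look too low.

For you, firing is the height and Fos status is the charge. In slices, induced CA1 cells give smaller calcium transients per action potential, though their decay times and intrinsic electrophysiology are similar. Nobody knows why. If this carries over to resting mice, a single conversion will shortchange their share of your budget.

Give each class its own conversion, since no borrowed factor is reliable. Using your indicator and delivery method, image neighbouring cells in current clamp and evoke known numbers of spikes, including bursts. If integrated ΔF/F grows roughly linearly with spike count, divide each class's summed signal by its own signal per spike. If the ratio between classes changes with burst size, give the model a range.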